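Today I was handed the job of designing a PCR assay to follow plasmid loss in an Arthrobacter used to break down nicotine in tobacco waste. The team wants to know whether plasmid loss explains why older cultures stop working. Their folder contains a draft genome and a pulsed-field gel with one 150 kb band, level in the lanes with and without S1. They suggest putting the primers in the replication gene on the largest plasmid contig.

A gel like this can come from one plasmid that migrates in both lanes. It can also come from that plasmid plus a similarly sized circle, which sits in the well until S1 opens it and then runs to the same place. If the degradation genes lie on such a circle, my assay could stay positive after they were lost. I need to know what the replicons are before choosing primers.

First I will compare equally loaded lanes. Extra brightness or width after S1 would be suggestive, but copy number and loading prevent me from counting that way.

Then I will go through all the contigs that cannot be attached to the chromosome or the known plasmid, looking especially for replication genes and noting where the degradation genes fall. Good coverage does not excuse me from this. Wherever a circle seems possible, I will run PCR outward from the ends and sequence across the join.

The blot matters most. I will make a unique probe per replicon, check that none cross-hybridizes, and transfer both lanes without trimming off the wells. A probe that marks the well before S1 and the band afterwards reveals a retained circle. A borrowed replication probe will not do, since it could miss a divergent plasmid.

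Some circles band untreated, so signal in both bands will not tell me the shape. For that I will pick a single cutter well inside each contig. One full-length fragment indicates a circle, and two shorter ones indicate a linear molecule, though my probe may see just one. A digest that cuts the chromosome and spares a retained circle should leave its signal in the well.

Finally, I will account for each replicon on the gel, remembering that a linear plasmid may assemble shorter than it runs. Once the assembly is validated, I will design one assay per plasmid and another for the degradation genes. Meanwhile, I will tell the team that there is at least one plasmid near 150 kb.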